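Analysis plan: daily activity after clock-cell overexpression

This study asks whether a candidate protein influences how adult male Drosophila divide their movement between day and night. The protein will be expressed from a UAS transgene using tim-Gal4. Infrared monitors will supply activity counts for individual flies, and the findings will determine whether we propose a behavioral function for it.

The primary contrasts will compare the candidate with β-galactosidase and luciferase expressed from the same driver. Such unrelated proteins can themselves shift day/night activity, an effect invisible in parental controls, which produce no driven protein. Normal period and rhythm strength will not count as evidence of specificity.

Seven genotypes will be recorded concurrently: three expressing groups, three outcrossed UAS lines and the outcrossed driver. Background and copy number will be matched, as will vector and insertion site where feasible. Approximately 32 flies per genotype will undergo five light-dark days and at least four in constant darkness.

The outcome is (D − N)/(D + N), calculated from each fly's mean daytime and nighttime activity, which will also be reported individually. Each lighting condition will receive its own ANOVA with Tukey's test. Comparing each unrelated protein with its parental controls will estimate the nonspecific shift.

A specific effect requires consistent differences from both unrelated proteins and both parental controls, unexplained by variation among UAS-only lines. A shift reproduced by the unrelated proteins will be reported as no evidence of specificity.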